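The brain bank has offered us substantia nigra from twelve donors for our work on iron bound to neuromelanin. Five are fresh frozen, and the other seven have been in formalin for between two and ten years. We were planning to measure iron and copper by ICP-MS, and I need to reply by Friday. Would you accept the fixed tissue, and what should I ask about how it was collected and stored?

I'd take the five frozen samples for ICP-MS, and accept the fixed seven only for histology or a separate exploratory comparison. Years in formalin can leach and redistribute metals, especially as the solution acidifies, and the fixative can add contamination. Neuromelanin binds iron tightly, but it could lose some or pick up iron released from other proteins, so I wouldn't pool the groups or apply a correction factor. Crosslinking also makes the pigment harder to isolate cleanly.

Before Friday, I'd ask the bank these questions:

- What are each donor's age, sex, diagnosis and neuropathology? Neuromelanin accumulates with age, and pigmented neurons are lost in Parkinson's disease.
- What were the postmortem interval and tissue pH, and has the frozen tissue stayed at −80 °C without thawing?
- How much pars compacta is available, and from what level? Iron varies across the region.
- What blades and containers were used? Steel can add iron, so request ceramic or titanium for further cuts.
- Was the formalin buffered or ever changed, and can they send both used and fresh fixative? Comparing them can reveal leaching or contamination.
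- Does any donor have both frozen and fixed tissue? Such pairs are your best test of the fixation effect.

Tissue mass may decide the design. A whole tissue digest measures total iron, including ferritin and blood, so you'll need to isolate the pigment to call it neuromelanin-bound. Expect only around a milligram per gram of tissue, and check your isolation protocol for EDTA, which can strip metals. Practise on spare tissue first, using acid-washed plastics, trace metal grade nitric acid, procedural blanks and a certified reference such as bovine liver.

If the pieces are too small, laser ablation ICP-MS or X-ray fluorescence on frozen sections can map metals in pigmented neurons. Five donors is reasonable for a pilot, but for a comparison between disease and controls, I'd ask a second bank for more frozen tissue.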